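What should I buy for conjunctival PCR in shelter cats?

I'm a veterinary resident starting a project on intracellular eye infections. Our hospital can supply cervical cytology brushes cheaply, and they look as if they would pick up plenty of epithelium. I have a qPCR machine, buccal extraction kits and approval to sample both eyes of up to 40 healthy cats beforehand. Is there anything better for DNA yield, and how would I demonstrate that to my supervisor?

Buy small flocked swabs. They feel too soft to compete, but from a healthy cat's conjunctiva you can expect something like five times the host DNA, or a Ct two to three cycles earlier. They also tend to be gentler and easier to handle.

Scraping cells loose is only part of the job. The head has to touch the mucosa, carry the cells away and give them up in the extraction tube. A small swab probably sits better in the conjunctival sac, and its fibres may handle scant material better, though neither explanation is established. The advantage persists under anaesthesia, so it isn't just that cats fight the brush.

Here is how to convince your supervisor.

First, work out numbers. For 80% power you need about 8 × (SD/difference)² + 2 animals. Taking 1.8 cycles as a planning SD for the paired differences, detecting one cycle needs 28. Your allowance leaves room to drop cats that test positive and cats with inflamed eyes, where inflammatory cells contribute extra DNA.

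Next, use both devices on every cat, drawing lots for which eye gets the swab. Put everything through the storage and extraction you intend for the project. Run a single-copy host gene such as albumin in duplicate, with a standard curve to give efficiency E. Also dilute extracts from each device tenfold. They should come up about 3.3 cycles later, and a clearly smaller shift suggests inhibition.

Finally, average the duplicates and calculate brush minus swab for each cat. Check those differences for normality, run a paired t-test and report (1 + E)^(mean difference) as the swab's relative yield, with E = 1 meaning perfect doubling. Don't be put off if the raw Ct ranges overlap.

The supporting evidence is limited, and smaller brushes, other kits or diseased eyes could change the answer. To say that swabs catch more infections, you would have to compare devices in infected cats.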